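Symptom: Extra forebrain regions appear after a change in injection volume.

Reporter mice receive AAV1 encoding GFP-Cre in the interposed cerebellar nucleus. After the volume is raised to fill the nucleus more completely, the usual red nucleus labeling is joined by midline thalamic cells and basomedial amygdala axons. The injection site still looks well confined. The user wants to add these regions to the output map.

Likely cause: Better filling is possible, but virus may have run along the superior cerebellar peduncle and infected parabrachial neurons, which label their own targets. Neither a confined site nor bright reporter excludes this, because trace Cre gives full expression.

Key check: Step rostrally along the peduncle and inspect all of the ipsilateral parabrachial nucleus, including the external lateral subdivision. At one fixed exposure, compare its nuclear GFP with the core and ventrolateral thalamus. Weak signal fits normal cerebellar input, while signal approaching the core points to infection. Inspect the adjoining cerebellar, vestibular and cochlear nuclei too.

Remedy: Reject brains with substantial parabrachial infection or robust reuniens or amygdala labeling. Log minor infection and test whether the extra regions track it. Reduce the volume and aim dorsally, although this may lose true targets. List parabrachial targets without established interposed input as unresolved until retrograde tracing or another independent method confirms them.

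Limits: The route and volume dependence rest on scant observations. No volume is proven safe, so inspect low-volume brains as well.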